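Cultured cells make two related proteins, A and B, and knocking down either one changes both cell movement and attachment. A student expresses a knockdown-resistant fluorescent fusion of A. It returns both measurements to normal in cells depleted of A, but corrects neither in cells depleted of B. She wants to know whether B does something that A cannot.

**1. What would a quick verdict of "not redundant" get wrong?**

It would treat self-rescue as proof that the fusion can do everything native A does. A tag can reduce activity or access to partners, leaving enough for A's role but too little for B's, even in the same assay.

**2. What should she do next?**

She must repeat the failed rescue with untagged A. Each knockdown should receive empty vector, untagged A, untagged B or the fusion, with all constructs resistant to knockdown. A fluorescent protein made separately from the same vector can identify cells carrying untagged constructs. She should check expression by immunoblot and compare each rescue with unrescued and control cells.

**3. How should she read the outcome?**

If untagged A rescues B depletion, A can substitute at that expression level. If it fails despite adequate expression and self-rescue, while B succeeds, she has evidence for a B-specific function. Each readout and direction needs its own verdict. Tagged and untagged proteins often agree, and evidence on disagreement is thin, so she must check her own pair.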